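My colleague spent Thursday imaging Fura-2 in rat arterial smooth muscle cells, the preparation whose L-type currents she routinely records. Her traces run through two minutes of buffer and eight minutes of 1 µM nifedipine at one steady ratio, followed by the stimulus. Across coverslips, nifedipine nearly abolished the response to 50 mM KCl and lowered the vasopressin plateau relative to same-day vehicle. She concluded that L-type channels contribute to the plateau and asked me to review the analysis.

Dismissing the lower plateau as a drug artefact would throw away a sound result. That worry applies when nifedipine raises Ca²⁺ on its own, as it can in some fibroblasts and other non-excitable cells, distorting the baseline or draining stores before stimulation. Here the ratio held steady from buffer through the whole exposure, so there was no such rise. These muscle cells also have established L-type currents, and the drug suppressed their depolarisation response. Her usual comparison with vehicle is appropriate, and she should report the L-type contribution as planned.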